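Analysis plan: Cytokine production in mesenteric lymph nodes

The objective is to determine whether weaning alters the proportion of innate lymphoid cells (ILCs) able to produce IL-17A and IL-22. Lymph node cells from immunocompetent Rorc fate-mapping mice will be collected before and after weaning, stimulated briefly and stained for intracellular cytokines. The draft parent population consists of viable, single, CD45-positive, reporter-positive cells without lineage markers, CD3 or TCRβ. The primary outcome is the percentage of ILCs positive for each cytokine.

Activated αβ T cells carry the Rorc fate label and can downregulate CD3 and TCRβ together while remaining high for CD5. They can therefore form roughly 40–80% of such a parent population, and their cytokines would be credited to ILCs.

CD5 will accordingly be acquired in a dedicated channel, and the parent population will be restricted to CD5-negative events. The threshold will be set from a fluorescence-minus-one control and T cells within the same sample. Both cytokine outcomes will be computed directly in this restricted gate, since the two cell types may respond differently.

ILC abundance will equal the draft gate's frequency multiplied by (1 − f), with f being that sample's CD5-positive fraction. CD5 plots will accompany all results.

The expected range is weakly established and may not hold in lymph nodes. We will therefore sort both CD5 fractions and measure Trac and Trdc by quantitative PCR beside αβ T cells, γδ T cells and a non-T-cell control. Abundant Trac would support T cell identity without proving receptor rearrangement.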